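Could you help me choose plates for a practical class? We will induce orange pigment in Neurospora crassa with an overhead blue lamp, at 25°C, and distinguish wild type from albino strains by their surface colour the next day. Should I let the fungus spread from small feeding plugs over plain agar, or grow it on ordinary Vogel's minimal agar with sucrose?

You're asking a thick culture to respond to an outside stimulus, which can go badly when all the cells must share a small amount of it. Aspergillus nidulans barely colours near an inducing bacterium when grown densely, possibly because too little of the bacterial compound reaches each cell. That is why it is fed from a plug on agar without added carbon or nitrogen.

That explanation needs a common pool that can run short. Your stimulus comes from a lamp, and one patch of exposed surface takes no light from its neighbour. Buried hyphae may be shaded, but you aren't scoring them.

Use ordinary Vogel's agar with sucrose. Let the cultures grow well, illuminate them evenly, and have the students compare orange wild type with white albinos.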